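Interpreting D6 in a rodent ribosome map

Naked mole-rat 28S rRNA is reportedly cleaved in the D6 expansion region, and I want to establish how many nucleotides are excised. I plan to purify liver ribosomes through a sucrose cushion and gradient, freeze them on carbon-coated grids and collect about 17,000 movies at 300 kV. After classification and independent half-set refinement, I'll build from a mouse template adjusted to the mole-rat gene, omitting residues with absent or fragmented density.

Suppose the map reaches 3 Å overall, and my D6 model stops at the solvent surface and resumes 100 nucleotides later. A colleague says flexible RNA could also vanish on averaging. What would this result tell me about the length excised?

Density appears where RNA occupies the same position in many aligned particles. An excised segment and a segment that waves about in solvent can therefore both leave a blank, and your colleague's concern is large enough to explain your whole gap. Mammalian expansion segments routinely fade out at the ribosome surface, leaving hundreds of covalently intact nucleotides unmodelled. The 3 Å figure mainly describes the rigid core, and both half-maps would lose the same mobile RNA.

If nothing were excised, you would probably still see D6 stop at the solvent surface and resume where its returning strand becomes ordered. A simple nick could look the same. An intact mouse map would illustrate this, but even a longer gap in the mole-rat could reflect greater mobility.

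The result would tell you that 100 nucleotides of the gene sequence could not be modelled, without establishing the length excised or even that cleavage occurred. At best it gives an upper limit for that site, and only if the sequence register is secure on both sides, which is difficult in divergent, GC-rich RNA built from a mouse template. To measure the excision, extract RNA from the same ribosomes and confirm the two fragments on a denaturing gel or northern blot alongside mouse RNA. Then repair the ends, ligate adapters and sequence the 3′ end of the upstream fragment and the 5′ end of the downstream one. The interval between them on a verified mole-rat rDNA sequence is the length excised.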